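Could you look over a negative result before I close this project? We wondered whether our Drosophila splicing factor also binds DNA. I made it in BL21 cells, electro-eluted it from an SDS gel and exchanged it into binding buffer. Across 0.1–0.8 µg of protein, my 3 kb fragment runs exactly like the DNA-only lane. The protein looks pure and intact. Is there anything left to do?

Yes, test whether bacterial RNA is hiding the activity, because it can follow a protein through that entire purification.

Give half your stock RNase A/T1 for 30 minutes at 37°C and the rest buffer only. Repeat your titration with both, adding lanes of fragment plus RNase, which can cause its own shift.

Before accepting another blank, establish that the digested protein stays dissolved, shows no RNA on agarose, and reads about 0.5–0.7 at A260/280 once digestion products are removed. Should it precipitate or retain RNA, try anion exchange, or wash it on-column with 4–8 M urea and refold.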